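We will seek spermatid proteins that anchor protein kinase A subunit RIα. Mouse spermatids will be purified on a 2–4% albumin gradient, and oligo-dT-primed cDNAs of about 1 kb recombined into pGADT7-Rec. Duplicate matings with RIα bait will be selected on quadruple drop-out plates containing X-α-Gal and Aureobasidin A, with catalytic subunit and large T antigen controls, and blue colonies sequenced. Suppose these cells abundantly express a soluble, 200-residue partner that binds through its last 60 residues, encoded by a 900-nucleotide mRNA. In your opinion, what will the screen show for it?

Let's draw the message first. We have 900 nucleotides, of which about 600 are coding, leaving roughly 300 for the two untranslated regions. Oligo-dT priming starts at the 3′ end, so we reach the last 60 codons within about 500 nucleotides at most. A library with inserts around 1 kb comfortably includes this transcript, and even clones with substantially shortened 5′ ends keep the binding region.

Now we join it to the Gal4 activation domain. Because the message is short, many copies will be nearly full length, and their 5′ untranslated sequence could put a stop codon or a frame shift between Gal4 and the partner. That can disable many clones. To lose the partner altogether, though, we would need virtually every clone to fail. Reverse transcription and RNA breakage give us varied 5′ ends, and roughly a third of those starting within the coding sequence will be in frame. As a rough illustration, a transcript making up 0.1% of a million clones gives us a thousand candidates. Even if only a few percent make a usable fusion, we have dozens.

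Next we ask whether the interaction can happen in yeast. A small soluble protein should reach the nucleus as a fusion, and its C-terminal binding region sits well away from the attached domain. RIα can form its docking surface by dimerising with itself, and nothing given suggests that binding needs a spermatid-specific modification. The catalytic subunit control tells us that the bait is functional, while large T antigen checks nonspecific activation.

So we should expect the screen to find this partner, probably repeatedly, as blue, Aureobasidin-resistant colonies on quadruple drop-out plates in both matings. Sequencing should show overlapping, in-frame inserts sharing the last 60 residues, and the rescued plasmids should retest positive with RIα and negative with empty bait vector.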